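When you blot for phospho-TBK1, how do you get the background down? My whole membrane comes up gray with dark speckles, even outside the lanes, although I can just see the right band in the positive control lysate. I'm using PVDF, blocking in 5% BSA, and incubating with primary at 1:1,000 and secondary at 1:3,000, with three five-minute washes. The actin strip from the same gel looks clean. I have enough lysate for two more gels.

I'd suspect too much secondary for the gray haze, and aggregates in the BSA or antibodies for the speckles. Background outside the lanes clears your lysate. The clean actin strip doesn't clear the reagents, because actin needs a much shorter exposure and may use a different secondary.

Before spending lysate, take three scraps of blank, activated PVDF through your current protocol: one with block only, one with block and secondary, and one with both antibodies. Image them at your phospho-TBK1 exposure. The first to turn dirty identifies the step responsible. Run a fourth with these changes:

1. Make fresh 5% BSA in TBS with 0.1% Tween-20, dissolve it fully, and filter it at 0.22 or 0.45 µm. Block for an hour in a clean tray.

2. Spin both antibody stocks at about 12,000 g for ten minutes in the cold and pipette from the top. Use freshly diluted primary at 1:1,000 overnight at 4°C, since your band is already faint.

3. Dilute the secondary to 1:10,000 and incubate for an hour. Filtered 5% milk in TBST is usually fine for this step, even with phospho antibodies, and often cleaner.

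4. Wash four times for ten minutes in plenty of TBST after each antibody.

5. Keep the PVDF wet throughout and, if you're using ECL, drain the excess before imaging.

If the fourth scrap is clean, run your first gel that way, with 20 to 30 µg per lane and both positive and unstimulated controls. If the background follows the primary, try 1:2,000 or another lot. If every scrap is dirty, try fresh membrane, preferably nitrocellulose.

Should the blot come out clean but faint, rinse it and try a more sensitive substrate before using your last gel. You may also rescue the current membrane by washing it for an hour in TBST and reimaging, although the haze will lift more readily than the speckles.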